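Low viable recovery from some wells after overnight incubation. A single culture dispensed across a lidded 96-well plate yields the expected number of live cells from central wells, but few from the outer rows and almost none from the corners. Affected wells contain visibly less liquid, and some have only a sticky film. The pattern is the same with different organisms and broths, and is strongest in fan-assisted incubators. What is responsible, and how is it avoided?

Evaporation is responsible. This is the familiar edge effect: water vapour escapes around the rim of the lid, so outer wells, especially corners, dry first, and a fan speeds the loss. Cells are then killed by concentrated salts and waste products, or by drying out.

1. Fill the 36 perimeter wells with 200 to 300 µl of sterile water and use only the inner 60 for samples, at 150 to 200 µl each.
2. Put the plate in a loosely closed box with wet paper towels, away from the fan. Together with the water border, this is usually enough.
3. If all 96 wells are needed, use plates with a fillable moat, or a breathable sealing membrane inside the humid box. Impermeable film retains water better but restricts oxygen, so it suits only cultures that tolerate this.
4. In a plate reader, where a box will not fit, keep the water border and tape around the edge of the lid.

To confirm the fix, incubate a plate of broth overnight and compare the outermost sample wells with central ones using a pipette. Losses below about 5% are generally acceptable. Randomise sample positions as well, since small temperature gradients can remain, and repeat any earlier experiments in which a treatment or control sat only along an edge.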